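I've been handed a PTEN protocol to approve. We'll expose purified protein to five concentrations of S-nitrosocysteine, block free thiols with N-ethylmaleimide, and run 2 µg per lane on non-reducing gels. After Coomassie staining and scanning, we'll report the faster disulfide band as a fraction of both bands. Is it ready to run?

This adds up two chemical forms using one readout, which makes me pause. If detection hangs on a small local feature and one form lacks it, that form is undercounted. On PTEN immunoblots, S-nitrosocysteine can cause exactly this, probably by masking a monoclonal's epitope. The ratio then reads low, and one must measure reduced-band loss and confirm rescue by DTT but not ascorbate.

That failure needs an epitope to lose, however, and we are staining with Coomassie. The dye binds at many places along the denatured chain, so a disulfide won't hide the protein from it. Both bands will count essentially in proportion to their mass.

I'll approve it as written. We'll subtract background, divide the faster band by the sum of the two, and plot that disulfide fraction against concentration.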